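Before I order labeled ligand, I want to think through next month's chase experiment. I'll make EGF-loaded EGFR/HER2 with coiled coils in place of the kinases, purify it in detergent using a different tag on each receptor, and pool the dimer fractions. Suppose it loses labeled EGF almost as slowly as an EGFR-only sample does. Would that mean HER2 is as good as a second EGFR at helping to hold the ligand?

I couldn't conclude that yet, because I might largely be comparing EGFR homodimer with itself. In cryo-EM, about half the dimers from this kind of preparation can be homodimers. Their much greater stability without a tether probably contributes. Each can also carry two EGFs against the heterodimer's one, so an even mixture could put about two thirds of my starting signal on the wrong species.

I can't borrow that half as a correction, since grids and particle selection may skew it. I need quantitative mass spectrometry on my actual pool to get R, the moles of EGFR per mole of HER2. Provided the two dimers are all that is there, the heterodimer fraction is f = 2/(R + 1).

Then I'll run the EGFR-only chase under matching conditions and express both initial rates as EGF released per dimer. For independent species, k_hetero = [k_pool − (1 − f) × k_homo]/f.

I'll label the raw curve as belonging to the preparation, and judge HER2's effect from the corrected rate, allowing for the number of ligands each dimer holds.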